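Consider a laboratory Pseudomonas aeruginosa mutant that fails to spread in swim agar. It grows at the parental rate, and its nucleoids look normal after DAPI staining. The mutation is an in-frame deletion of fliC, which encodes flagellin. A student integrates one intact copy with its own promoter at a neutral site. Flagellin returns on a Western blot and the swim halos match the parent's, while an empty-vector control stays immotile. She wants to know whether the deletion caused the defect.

Swim halos arise as growing cells propel themselves outward through soft agar, and a complementation test asks whether supplying a missing product restores that movement. The test works when an added copy can do the job of the original.

That condition can fail for partition genes. In P. aeruginosa parB mutants, an integrant may show normal-looking ParA and ParB while segregation and motility remain defective, probably because the partners need close balance. For such mutants, restoring the native locus should be the primary test of causation.

Here the deleted gene is fliC. Its product is the structural subunit of the flagellar filament and is routinely supplied from another chromosomal site. The partition locus is untouched, so ordinary complementation is appropriate.

Inoculate parent, mutant, complemented strain and empty-vector control into the same batch of agar. Incubate them together and compare halo diameters across independent cultures. Reproducible recovery with the gene, and none with the vector alone, shows that loss of fliC caused the defect. The student can report that conclusion without further strain construction.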